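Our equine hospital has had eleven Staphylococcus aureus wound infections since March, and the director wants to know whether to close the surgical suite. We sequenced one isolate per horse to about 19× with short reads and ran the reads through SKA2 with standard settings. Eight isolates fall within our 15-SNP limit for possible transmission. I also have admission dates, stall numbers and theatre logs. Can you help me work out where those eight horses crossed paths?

First rebuild the distances with a minimum k-mer count chosen from your reads, because the group of eight may not hold. SKA2 normally discards k-mers seen fewer than five times. At 19× that removes much real sequence, and a SNP counts only if its site survives in both isolates. Half or more of the differences can vanish, bringing unlinked cases inside your limit.

Run `ska cov` at the k you used, making sure to include your shallowest samples. Inspect the fit and take the dip between the error and coverage peaks, probably near 3. Pass that to `ska build` as `--min-count`, starting again from the FASTQ files. Confirm with `ska nk` that each split k-mer total is near 2.8 million, then recompute distances and examine the missing sites per pair.

Only then apply the 15-SNP limit and search the logs for overlaps among horses that remain linked. Treat pairs just under the limit cautiously, since roughly 10% of SNPs may still be missed. If membership shifts between nearby thresholds, map the reads or sequence deeper before blaming the suite. Keep infection precautions in place meanwhile.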